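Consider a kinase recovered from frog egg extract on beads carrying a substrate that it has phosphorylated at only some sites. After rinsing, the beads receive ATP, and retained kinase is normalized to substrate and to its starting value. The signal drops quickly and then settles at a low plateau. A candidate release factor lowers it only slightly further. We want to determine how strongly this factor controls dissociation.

Calling the factor weak could mistake an effect of rinsing for basal activity. Each phosphate transfer leaves ADP in the kinase, and ATP cannot bind until it departs. Suppose rinsing empties a fraction E of the pockets. Those complexes finish and separate with a fast rate constant k, while the rest wait on ADP departure with a slow rate constant s. Retention is then approximately

F(t) = E exp(−kt) + (1 − E)exp(−st).

When st is small, this becomes F(t) = P + (1 − P)exp(−kt), with P = 1 − E. The drop therefore roughly measures empty kinase. A factor that raises s can act only on the small remainder.

To expose its effect, drive E toward zero. Preincubate with 10 µM ADP and 10 mM MgCl₂ until the ATP-only drop stops shrinking. Without rinsing, add 100 µM ATP with or without the factor. The nucleotides compete, so titrate their ratio and then fix it.

The model predicts high retention with ATP alone and restored release with the factor. Occupancy is only inferred, so check ADP dissociation directly. If preloading leaves the curves unchanged, consider lost partners.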